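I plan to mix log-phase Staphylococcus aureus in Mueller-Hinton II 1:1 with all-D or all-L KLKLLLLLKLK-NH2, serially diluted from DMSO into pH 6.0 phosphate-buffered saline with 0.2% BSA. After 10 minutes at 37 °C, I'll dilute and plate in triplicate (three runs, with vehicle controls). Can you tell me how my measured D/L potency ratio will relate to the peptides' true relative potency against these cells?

A log-phase cell entering this mixture meets half-strength broth, a mildly acidic pH and a little DMSO. It remains energised, and ten minutes is too short for much growth or extensive envelope remodelling. Either peptide therefore encounters essentially the same active cell, crosses its wall and begins damaging the membrane within minutes.

Before arriving, a peptide may meet albumin, present at 0.1% or roughly 15 μM. Albumin and broth peptides are chiral, so they could retain one enantiomer more than the other. However, creating a fourfold potency difference would require a fourfold difference in free fraction, meaning both extensive binding and strong chiral discrimination. Association of this flexible lysine and leucine sequence should depend mainly on charge and hydrophobicity, which are identical in the two forms. Binding may raise both effective doses, but should largely cancel in the ratio.

The L-peptide also faces proteolysis, which the D-peptide resists. Most of it would need to disappear within minutes to distort the comparison substantially. Autoclaved broth contributes no active proteases, and log-phase S. aureus secretes relatively little, so this is much less important than in an overnight MIC assay.

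On dilution, free peptide falls sharply and surviving cells begin to recover. Bound peptide may finish off some injured cells, with the stable D-form perhaps persisting longer. With prompt dilution and plating, though, most loss of viability should reflect damage begun during exposure.

The measured ratio should therefore be a good approximation of the true relative potency for rapid killing under these conditions. Calculate D/L potency as the L concentration divided by the D concentration giving the same survival relative to vehicle. A severalfold difference would most likely reflect a real difference in action on the cells, although it need not equal the ratio of overnight MICs.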